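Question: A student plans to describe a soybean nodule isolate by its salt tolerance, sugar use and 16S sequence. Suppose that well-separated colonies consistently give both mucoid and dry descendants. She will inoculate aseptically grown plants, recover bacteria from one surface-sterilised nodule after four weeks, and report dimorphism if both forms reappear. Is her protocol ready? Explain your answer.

Model answer: The protocol relies on two bottlenecks, each presumed to admit one individual. If individuals can pass jointly, a group is mistaken for a unit and given all its members' properties. At hyperexcitable fly synapses, for example, signals attributed to one vesicle of transmitter are oversized, probably because several vesicles discharge at once.

Here the bottlenecks are the colony and the nodule. Different bacteria can found one colony, probably as a clump, and can share a nodule even when one cannot nodulate. Both checks overstate purity, so she might publish the combined sugar use of two organisms as that of one.

The protocol is not ready, because a mixture and a dimorphic strain can both give her expected result. She should first vortex a single colony at maximum speed for five minutes in buffer containing sodium deoxycholate. A dilute series and a detergent-free control are needed, since killing one partner would imitate purification. After incubating dilution plates for at least a week, she should subculture and fingerprint several colonies of each form. Genetically matched forms that still regenerate each other would support dimorphism, whereas distinct lines that breed true require separate descriptions.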